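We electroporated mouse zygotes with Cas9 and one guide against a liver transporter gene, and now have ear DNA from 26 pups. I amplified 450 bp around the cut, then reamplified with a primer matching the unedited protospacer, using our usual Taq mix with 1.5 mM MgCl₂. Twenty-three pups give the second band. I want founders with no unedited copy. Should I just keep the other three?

Keeping only three could discard true biallelic mutants. At 1.5 mM MgCl₂, Taq can extend your primer on one-base indels and even three-base deletions.

Calibrate on wild type and sequenced mutants, including a one-base indel. Test both temperature and magnesium, because labs disagree on whether heat alone is enough.

First, run an annealing gradient in your usual mix, including Tm +4 °C, for 16–30 cycles. Alongside it, supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Hold dNTPs at 200 µM and first-round product at 0.5 ng per 25 µl, and run 40–45 cycles, annealing at or above Tm.

Work just above the concentration where wild type vanishes, requiring three positive repeats and blank mutants. Expect a narrow window around 0.8–1.0 mM. Dilute wild type into mutant template to see whether about 1% remains detectable.

Then retest all 26 under standard and selective conditions. Sequence pups with an outer product but no selective band, since in-frame alleles may still function.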